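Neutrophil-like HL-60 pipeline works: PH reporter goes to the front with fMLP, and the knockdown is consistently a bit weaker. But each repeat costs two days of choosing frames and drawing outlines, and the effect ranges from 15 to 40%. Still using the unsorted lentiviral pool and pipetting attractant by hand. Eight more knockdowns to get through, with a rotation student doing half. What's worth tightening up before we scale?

I'd automate the analysis first, and sort the cells and standardize stimulation while you do. With that much spread, modest effects among eight knockdowns will be hard to rank.

1. Replace hand outlining. Segment with Cellpose or a threshold, ideally on a separate marker, and track with TrackMate. Fix the time window and exclusion rules, and define the front from movement so that the reporter doesn't define its own readout. Rerun your old movies: if the spread shrinks, much of it came from scoring.

2. Sort a narrow, low to moderate reporter band. High expression raises background and can interfere with signaling. Freeze a large batch, derive every knockdown from it, and verify each knockdown's efficiency. If you can, add a membrane marker first, since ruffles alone make fronts look brighter.

3. Make the stimulus reproducible. For recruitment, I'd use uniform fMLP, adding an equal volume of 2× solution at a fixed frame. Pick a subsaturating dose, starting around 10 nM, and image every 3 to 5 seconds for three minutes after a baseline. If the question is gradient sensing, use an under-agarose assay or a chemotaxis chamber.

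4. Fix the differentiation conditions. Keep seeding density, passage range and day constant, for example 1.3% DMSO for five days. Check CD11b in each line, because poor differentiation can mimic a signaling defect.

5. Balance the design. Include a nontargeting control every session, aim for at least three independent differentiations, and treat those as your n. Split repeats between you and the student rather than taking four genes each, so that operator differences don't look like gene effects.

Before scaling, both run the current knockdown, blinded, from the same written protocol. If you agree, keep it as your positive control and start the eight, confirming hits with a second hairpin or guide.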